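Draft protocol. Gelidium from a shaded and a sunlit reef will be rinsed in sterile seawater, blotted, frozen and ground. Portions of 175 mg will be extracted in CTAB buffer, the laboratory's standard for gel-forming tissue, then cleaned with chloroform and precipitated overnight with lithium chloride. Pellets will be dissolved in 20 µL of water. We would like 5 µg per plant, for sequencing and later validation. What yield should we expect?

Comments. The method has been assigned by a broad label, although materials that look alike can differ in what obstructs an extraction. Where the troublesome compounds are scarce, a slow and thorough procedure brings little benefit, while still exposing a perishable product to delay and loss.

"Gel-forming" covers both brown seaweeds and agar-producing reds. CTAB does well with browns, probably because their phenolics and alginate defeat columns. Gelidium is a red, for which rapid RNase inactivation seems to count for more. Expect anything from a few tenths of a microgram to a couple of micrograms, well below your target.

Guanidine lysis with a silica column should give nearer 10 µg, a gain of roughly fourfold or more, and generally better integrity. These figures rest on few species, so try the following in triplicate on one batch of powder first.

1. Vortex frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
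2. Spin at 15,000 g for five minutes, mix the supernatant with one volume of ethanol, and load the column.
3. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
4. Spin dry, elute in 20 µL of water, and treat with DNase.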